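Just where a gene's transcription begins, a regulatory protein can sit on DNA unnoticed by the antibody method used to map it. The machinery crowded there possibly gets in the way. A second survey on the same principle overlooks much the same sites, so the omissions cluster in one kind of place.

In certain engineered mice, two different antibodies both fail to stain a repeat protein in tissue, although it is detectable in denatured extracts. Its shape may hide it from both. In each case, a second negative means little because it needs the same access as the first.

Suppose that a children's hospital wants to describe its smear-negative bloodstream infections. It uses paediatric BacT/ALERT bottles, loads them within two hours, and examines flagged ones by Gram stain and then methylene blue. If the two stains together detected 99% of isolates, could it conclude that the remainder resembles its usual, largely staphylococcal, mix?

Here too, successive tests share a requirement, and targets that meet it poorly can accumulate among the negatives. The stains correspond to the two antibodies, and a hard-to-see organism to the overlooked sites. An excellent total could conceal such a group, whose importance would then be understated.

In adult BACTEC cultures missed by Gram and Wayson stains, yeasts, mainly Candida albicans, make up about half of the growth. The evidence is from one centre, and scarcity in the sampled drop is only a possible explanation. For children and other bottles, this is grounds for suspicion. The hospital should take subculture as its reference and, for each organism group, calculate the proportion missed after the first stain and after both, pooling years if necessary. Only similar final miss rates would justify borrowing the usual mix.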